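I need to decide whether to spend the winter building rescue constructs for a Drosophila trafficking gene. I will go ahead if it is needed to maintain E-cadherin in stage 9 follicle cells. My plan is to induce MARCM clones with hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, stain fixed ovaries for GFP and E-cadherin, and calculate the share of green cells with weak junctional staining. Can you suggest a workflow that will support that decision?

Most people would begin by pooling all the green cells, but at stage 9 that could make you abandon a good gene. In one set of actin-Gal4/tub-Gal80 stocks, antibody staining reveals apparently leaky GFP from stage 6 onward. Non-mutant green cells would lower your apparent penetrance. The cause is unsettled and your stocks may be spared, so proceed as follows.

1. Raise controls that lack only FLP. Keep the same number of Gal80 copies, because an extra one could conceal leak.
2. Give both groups the same heat shock, temperature, gentle dissection, staining and imaging. Stage every chamber, then count its green follicle cells.
3. If stage 9 controls are dark and experimental flies have clones, score by GFP as planned. If controls contain green cells, GFP alone is unreliable there. You can still work from the germarium through stage 5 with control clones, but that will not answer your stage 9 question.
4. In that event, remake the clones using loss of ubiquitin-driven nuclear RFP. This is independent of Gal80 and works at stage 9, although it has not been shown to be more accurate overall.
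5. Tease ovarioles apart with needles, and pipette only after fixation, with 1000 µl tips. Damage can remove the marker along with other proteins, so even a patch missing both RFP and E-cadherin need not be mutant.
6. Screen the patches, since gentle handling only reduces damage. Reject those with condensed DNA and diffuse nuclear signals. False clones often look healthy, so also distrust residual RFP or dimmed nurse cells nearby. Look for the brighter sister clone, or twin spot, disregarding the naturally bright polar and stalk cells. Learn the appearance of damage from identically handled ovaries that cannot form clones.

Build the constructs if mutant clones accepted by either route consistently have less E-cadherin than control clones.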